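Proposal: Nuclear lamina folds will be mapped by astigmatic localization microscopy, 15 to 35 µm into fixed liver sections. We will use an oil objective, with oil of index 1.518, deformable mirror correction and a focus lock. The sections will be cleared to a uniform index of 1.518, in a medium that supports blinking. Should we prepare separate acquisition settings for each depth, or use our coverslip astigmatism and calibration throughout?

Review: Focus wander might trouble some readers, but the lock takes care of that. Carrying a surface setting deep into a specimen is more often the weak point, since distortion that accumulates along the light path can erode the shape changes that report height. In glycerol-mounted tissue, spherical aberration left after correction rounds the spots and compresses z, so astigmatism must be raised with depth.

That accumulation requires a difference between the sample and immersion indices, however. Both are 1.518 here, so the mismatch path error is zero at 15 µm and at 35 µm alike. Separate settings would have nothing to compensate for. Take the second option: optimize the mirror at each site as usual, add the coverslip amplitude, and assign z from the one calibration curve.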